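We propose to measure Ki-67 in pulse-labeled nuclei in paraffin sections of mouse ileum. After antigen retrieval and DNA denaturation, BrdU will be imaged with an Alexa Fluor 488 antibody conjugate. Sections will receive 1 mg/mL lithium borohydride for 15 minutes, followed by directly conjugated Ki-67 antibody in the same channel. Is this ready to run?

Reusing a channel relies on destroying a signal, and signals can be unexpectedly hardy. Bacterial DNA in milk, for example, can remain detectable after ethanol preservation and a digestion that clears host DNA. The corresponding hazard in tissue imaging is EdU clicked with AZDye 488 azide, which withstands repeated borohydride and makes labeled nuclei falsely positive for the next green marker.

That error requires a bleach-resistant label. This proposal clicks nothing: its pulse is detected by Alexa Fluor 488 on an antibody, which bleaches well under the stated treatment. The channel will be free for Ki-67, and I recommend proceeding as proposed.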